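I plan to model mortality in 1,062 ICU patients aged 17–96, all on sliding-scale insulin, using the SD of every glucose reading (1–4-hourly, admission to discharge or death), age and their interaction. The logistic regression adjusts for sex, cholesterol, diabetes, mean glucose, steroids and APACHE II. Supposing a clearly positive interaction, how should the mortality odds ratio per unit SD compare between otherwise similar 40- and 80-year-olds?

The quantity begins as blood glucose, shaped by illness, feeding, steroids and insulin. Sampling every 1–4 hours misses brief excursions, and extra checks after abnormal values give unstable periods more weight. The readings then collapse into an SD, which retains their spread but discards their order and direction. Finally, that SD enters the regression, where adjustment for mean glucose separates spread from average level.

One concern along this path is hypoglycaemia, which both widens the SD and accompanies death. That could explain some of the overall association. To generate the interaction, however, lows would have to be substantially more lethal, or more tightly linked to SD, in older patients, beyond what diabetes, mean glucose and APACHE II capture. Some age difference is plausible, but a few lows among dozens of readings usually move the SD modestly, and nothing given suggests that they dominate. They are also real glucose variability, so their contribution would help explain the association without making it spurious.

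A second concern is that recording continues until death, so terminal instability enters the SD, while survivors accumulate calm recovery readings. This could appreciably inflate the association at all ages, but it would have to differ markedly by age to produce a clear interaction. It chiefly limits causal claims and use of the model for early prediction.

The odds ratio per unit SD should therefore be higher at 80 than at 40. If b is the SD coefficient and c the interaction coefficient per year, the odds ratio is exp(b + c × age), with age centred if it was centred in the model. The value at 80 is exp(40c) times that at 40, so an illustrative c of 0.005 gives a ratio of about 1.22. Whether either odds ratio exceeds one also depends on b.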